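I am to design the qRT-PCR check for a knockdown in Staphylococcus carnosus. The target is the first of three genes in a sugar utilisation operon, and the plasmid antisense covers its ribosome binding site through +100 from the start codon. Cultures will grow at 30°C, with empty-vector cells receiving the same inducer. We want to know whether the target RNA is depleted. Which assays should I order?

The inducer might alter expression by itself, but the empty-vector cultures will reveal that. What bothers me is that all my convenient options look somewhere other than where the treatment acts. If every test needs an effect to take one particular form, they will all be negative when it takes another.

I remember this from killer yeast plates. Clearing, death staining and colony counts all score harm, so together they overlook a neighbour that responds only by changing shape.

My equivalents would be an amplicon in mid-gene and one in each later gene. All three need the loss to spread along the transcript. Yet antisense can deplete just the paired site, probably through a cut that leaves the rest standing. I could collect three negatives and wrongly write off the construct. Other groups get mixed results, so I must find out how this operon behaves.

Two primers inside the target would count the antisense too. My primary pair will therefore straddle its edge, forward at +10 to +30 and reverse at +160 to +200. I will test it on plasmid free of chromosomal DNA, where it should give no meaningful product. Using the same DNase-treated, random-primed preparation, I will also measure +250 to +370 and both later genes. Those will tell me how far any loss extends, and the straddling pair will tell me whether the targeted site is depleted.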